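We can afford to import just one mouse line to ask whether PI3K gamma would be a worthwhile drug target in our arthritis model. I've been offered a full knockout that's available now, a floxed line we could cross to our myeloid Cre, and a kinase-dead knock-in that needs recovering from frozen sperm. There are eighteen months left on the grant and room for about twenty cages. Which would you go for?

I'd take the kinase-dead knock-in, because it is closest to what a drug would do. PI3K gamma also has scaffolding functions, so removing the protein can produce effects that inhibition wouldn't. The classic example is the heart, where knockouts have altered cAMP regulation and contractility that kinase-dead mice don't. The knock-in also affects every tissue, as a systemic drug could, whereas myeloid deletion would miss contributions from cells such as T cells and synovial fibroblasts.

The timing is workable. Allow three to four months to get recovered heterozygotes to breeding age, another three for the first adult homozygotes, and three more to expand. With paperwork, that puts proper cohorts at about ten to twelve months, leaving time for an experiment and a repeat. Heterozygote crosses give only a quarter homozygotes and a quarter wild-type littermates, so ask for plenty of recovered carriers and devote six to eight cages to breeding trios.

Before paying, confirm the sperm quality, the recovery queue and, above all, the genetic background. C57BL/6 is fine for K/BxN serum transfer, but relatively resistant to collagen-induced arthritis, and you haven't time to backcross to DBA/1. Bear in mind that serum transfer tests only the effector phase.

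I'd switch to the full knockout if recovery would take more than about six months, or if it is the only line on a suitable background. The floxed line is best if your question becomes which cells are responsible, but it needs at least two generations of crosses and still removes the scaffold.

While the colony grows, treat wild-type mice with a selective inhibitor such as eganelisib, starting after disease onset. Protection in knockouts has already been reported in arthritis models, and no lifelong mutation can tell you whether treating established disease works.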